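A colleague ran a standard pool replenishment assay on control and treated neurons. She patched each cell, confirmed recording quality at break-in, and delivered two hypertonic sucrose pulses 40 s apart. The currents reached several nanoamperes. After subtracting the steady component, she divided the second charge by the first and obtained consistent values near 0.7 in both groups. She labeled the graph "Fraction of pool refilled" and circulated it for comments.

The label claims more than the data support. Sucrose itself can increase access resistance, which reduces the driving force during the second response and mimics incomplete refilling. A check at break-in cannot reveal this, and an artifact shared by all cells can leave the ratios very consistent. The increase may be around twofold, but that estimate is weakly supported, so she needs her own measurements.

She should repeat the assay with a 5 mV hyperpolarization roughly 100 ms before each pulse, taking resistance as the step divided by the capacitive peak. Exclusion limits should be fixed beforehand, and both resistances and their ratio reported for each group.

Next she should multiply each peak current by its uncompensated resistance. Where this error is appreciable relative to the driving force V, she should recompute the traces as I/(1 − IR/V), in magnitudes, before subtraction and integration, and show the outcome as a sensitivity analysis.

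The axis should read "Relative recovery of sucrose-evoked charge at 40 s". Her group comparison can stand if response sizes and resistance changes prove similar.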